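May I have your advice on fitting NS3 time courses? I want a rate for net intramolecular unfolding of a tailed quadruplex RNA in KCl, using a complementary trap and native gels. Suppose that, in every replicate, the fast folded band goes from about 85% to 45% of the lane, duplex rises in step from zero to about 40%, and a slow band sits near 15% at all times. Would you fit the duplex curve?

Trapped duplex looks the same whichever fold supplied the RNA, so its meaning depends on which band loses signal. Trouble arises when an intermolecular form is consumed. That happens with NS3 and a three-tetrad model RNA with single-nucleotide loops, where duplex accumulates and the slow band declines without measurable intramolecular loss.

In the case you describe, the slow band keeps its share, and the 40 points gained by duplex match the 40 lost from the fast band in each replicate. The slow species makes no net contribution. Duplex gain therefore tracks net intramolecular unfolding, and your usual fit is appropriate.

Keep expressing duplex as a fraction of the lane, and plot its increase from time zero. Treat the trap-only reaction the same way to see how much depends on NS3. If you want the extent relative to the starting intramolecular pool, divide the gain by that pool's initial fraction, here 0.40/0.85, or about 47%. Go ahead and fit the duplex time course for each replicate.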